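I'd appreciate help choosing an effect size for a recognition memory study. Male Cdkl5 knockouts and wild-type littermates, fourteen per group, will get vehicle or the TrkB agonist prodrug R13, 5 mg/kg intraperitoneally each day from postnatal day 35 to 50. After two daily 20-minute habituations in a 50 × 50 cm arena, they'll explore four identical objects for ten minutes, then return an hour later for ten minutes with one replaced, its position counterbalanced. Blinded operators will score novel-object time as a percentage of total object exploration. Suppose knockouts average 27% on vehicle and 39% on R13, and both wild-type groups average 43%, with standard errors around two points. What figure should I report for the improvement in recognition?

The obvious figure is the difference between treated and vehicle knockouts, 39% minus 27%, or 12 percentage points. With one novel object among four, chance is 25%, so vehicle knockouts show little preference and treated knockouts approach the wild-type value of 43%.

That reading could be undone if R13 merely changed how much the mice moved or explored. However, the score is a share of total object exploration, so a general increase would raise time at all four objects without favouring the new one. Counterbalancing handles position preferences, blinding protects the scoring, and the unchanged wild-type score gives no sign of a general increase in attraction to novelty. To favour the replacement, the mice must distinguish it from what they encountered an hour earlier.

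With standard errors of about two points per group, the standard error of the difference is about 2.8, giving a rough 95% confidence interval of 6 to 18 points. Fourteen mice per group implies a standard deviation near 7.5, so Cohen's d is roughly 1.6 if you need a standardised measure. Take the exact interval from your genotype-by-treatment model.

The straightforward reading holds. Report that R13 improved one-hour novel-object preference in knockouts by 12 percentage points (95% confidence interval roughly 6 to 18), closing about three quarters of the 16-point gap to wild type.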